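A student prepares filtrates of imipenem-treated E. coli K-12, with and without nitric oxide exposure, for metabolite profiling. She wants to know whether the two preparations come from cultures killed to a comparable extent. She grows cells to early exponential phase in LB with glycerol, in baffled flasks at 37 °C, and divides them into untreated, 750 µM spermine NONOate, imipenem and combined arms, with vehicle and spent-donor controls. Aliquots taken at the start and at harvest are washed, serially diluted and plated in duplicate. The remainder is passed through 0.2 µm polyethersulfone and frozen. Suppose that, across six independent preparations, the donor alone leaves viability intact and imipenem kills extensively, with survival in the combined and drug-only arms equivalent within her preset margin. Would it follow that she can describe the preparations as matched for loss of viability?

Colony counting assumes that each surviving cell forms a separate unit and can withstand handling, and beta-lactams can strain both assumptions. Some produce long filaments, so that one colony represents many cells' worth of material. Imipenem, however, preferentially attacks PBP2 and also inhibits the major wall synthases, causing rounding and lysis. Unequal filamentation is therefore unlikely to distort this comparison.

Fragile, wall-deficient cells are a more relevant possibility, since they might survive in the flask but burst during washing. If nitric oxide favoured that state, equal counts could conceal unequal survival. Sustained survival of such E. coli cells is favoured by osmotic support, added magnesium and gentle handling, however. LB in baffled flasks offers little protection, and glycerol crosses the membrane too readily to act as an effective stabiliser. A large hidden population capable of recovery is possible, but the stated conditions give little reason to expect one.

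Drug carried onto the plates could suppress colonies, but washing and dilution address this. Nitric oxide could stall respiration and growth, protecting cells from an antibiotic that needs active wall synthesis, but meaningful protection should appear as greater survival in the combined arm. The donor-only result argues against independent toxicity or impaired plating, and the spent donor covers spermine and stable breakdown products. Counts are taken at harvest from the cultures actually filtered, and equivalence within a preset margin provides positive evidence of similarity.

Equal survival does not establish equal lysis, identical killing kinetics or equal release of cell contents. Those differences could shape the metabolite profiles, but the proposed description makes no claim about them. It concerns the loss of reproductive capacity by harvest, which is what the plates measure.

The risk that this description would mislead is therefore low, and the inference can be accepted with reasonable confidence. She can go ahead as planned and describe the preparations as coming from cultures matched for loss of viability, as measured by colony formation at harvest within her stated margin.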